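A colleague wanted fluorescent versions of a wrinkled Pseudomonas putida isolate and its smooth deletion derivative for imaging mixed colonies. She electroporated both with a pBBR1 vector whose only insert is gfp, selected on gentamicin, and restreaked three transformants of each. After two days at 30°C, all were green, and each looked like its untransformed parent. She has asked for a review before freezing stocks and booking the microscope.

Growth on an antibiotic shows that a plasmid's marker works, but it does not establish that the insert does. That gap matters when wrinkling depends on a plasmid-borne cyclase. One laboratory has reported that pBBR1 plasmids carrying rup4959 rearranged after electroporation but not after conjugation, so a smooth transformant might simply have lost cyclase activity. Those constructs call for triparental mating and at least 50 scored exconjugants, with plasmid checks, curing and reintroduction for smooth strains.

Her vector, however, carries only gfp. It supplies no cyclase whose loss could flatten a colony, and the two strains already differed before they received it. Sharing the pBBR1 backbone is no reason to change the delivery route, since electroporation remains suitable for ordinary plasmids. The fluorescence also shows directly that the insert is doing its job.

The work is sound as performed. She should freeze the restreaked clones, maintain gentamicin selection, and go ahead with the imaging, taking the unlabelled parents along as controls for background fluorescence.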